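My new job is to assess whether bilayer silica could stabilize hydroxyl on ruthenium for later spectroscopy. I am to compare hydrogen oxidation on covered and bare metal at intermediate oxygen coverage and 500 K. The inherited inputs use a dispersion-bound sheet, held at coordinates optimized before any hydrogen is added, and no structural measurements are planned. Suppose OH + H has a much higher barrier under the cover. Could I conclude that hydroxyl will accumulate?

That comparison changes two things at once: it adds a cover, and it asserts that the cover stays put. For anything weakly attached and unobserved, the second is an assumption. A transition state may look costly merely because its surroundings have been forbidden to make way.

Here the sheet is held in a position chosen without hydroxyl present. Lateral pinning alone can add about 0.7 eV to this very barrier, seemingly because the transition state misses the ring center, while OH formation hardly changes. Fixing the height probably adds repulsion as well. Easy formation and difficult removal are exactly what I would read as stabilization, so I could send the spectroscopists after a species that never builds up. Yet the real sheet might be anchored, so I cannot dismiss the result either.

I need both limits before concluding anything. From the optimized structure, I will run one pathway with only the film's x and y fixed, and another with everything in the film free, recording how far it slides. Bare metal remains the reference. Hydrogen entry through each layer belongs in both pathways, since hydroxyl cannot form faster than hydrogen arrives, and so does water escape. I will then solve for hydroxyl coverage separately in each series. Accumulation in both would support the claim. Otherwise I will report a coverage range that depends on the unknown registry.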